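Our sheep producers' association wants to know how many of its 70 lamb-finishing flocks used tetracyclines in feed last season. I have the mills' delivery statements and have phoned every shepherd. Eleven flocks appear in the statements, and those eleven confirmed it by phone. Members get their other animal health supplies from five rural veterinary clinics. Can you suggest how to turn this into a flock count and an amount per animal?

Start by asking those clinics whether they sell premixes. A shepherd who collects a bag during a pneumonia outbreak leaves no trace at the mill and may not recall it on the phone, so matching answers cannot rule out more users.

If they do, obtain their sales and all prescriptions valid last season, including handwritten ones. Pair each prescription with a mill delivery or clinic sale, and set it aside as unfilled only if neither exists. Check for deliveries without prescriptions, and ask shepherds directly about clinic products added to feed or milk. Count each flock with any purchase or reported use.

Grams of drug equal kilograms of feed × mg/kg ÷ 1000. Where quantity is missing, multiply lambs treated by actual treatment days by a daily intake appropriate to lambs. Prorate to the season and divide by lambs finished.

What little is known about the size of this gap comes from dairy cattle, so borrow no correction. While clinic sales remain unchecked, publish eleven as a minimum and say why.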